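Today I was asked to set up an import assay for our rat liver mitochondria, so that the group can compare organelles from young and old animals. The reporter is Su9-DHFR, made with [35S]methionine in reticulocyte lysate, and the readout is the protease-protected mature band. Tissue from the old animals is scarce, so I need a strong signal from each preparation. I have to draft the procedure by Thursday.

My first thought was to salt out the reporter with ammonium sulfate and unfold it in 8 M urea. But Su9 is a strong presequence, and such precursors can import worse after that treatment, probably because they lose targeting factors picked up during translation. My reporter comes from reticulocyte lysate, so it has those factors to lose whichever animal supplies the organelles.

I will therefore leave it in neat lysate, warm the energised mitochondria first, and add the translation as the final component with immediate mixing. I will try 1% by volume initially and stay below saturation, since I am comparing import capacity.

The support for this comes from yeast mitochondria, and the Su9 mechanism is unsettled, so I should check it on spare young liver. I will divide one translation, denature half, and import both at my planned time and temperature. Each gets an uncoupled control, because folded DHFR can withstand proteinase K. Urea enters the procedure only if it yields more protected mature protein per starting volume of lysate.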